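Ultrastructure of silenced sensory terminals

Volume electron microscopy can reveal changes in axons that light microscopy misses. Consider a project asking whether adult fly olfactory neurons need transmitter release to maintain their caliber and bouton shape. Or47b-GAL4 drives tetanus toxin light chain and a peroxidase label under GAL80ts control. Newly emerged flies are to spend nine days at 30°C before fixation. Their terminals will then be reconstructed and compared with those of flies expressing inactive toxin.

The detail that matters is that very young adults receive strong, prolonged toxin expression. Under these conditions the toxin can itself damage axons, and an electron microscope will record a swollen or severed terminal as faithfully as a remodeled one. The inactive construct produces neither change, so it cannot tell them apart.

Induction should therefore be handled as a dose to be minimized. Both genotypes are reared at 17°C and remain there for roughly eight days of adult life, which lowers their susceptibility. They then spend about four days at 27.5°C, where less toxin is made, and are fixed around day 12.

Experience with these values is limited to one neuron class, and some injury may remain. Before any sectioning, several ages, temperatures and durations should be piloted in flies carrying membrane GFP, with blind scoring of beading, fragmentation and axon loss. Damage calls for later, cooler or shorter induction. The final choice is the gentlest schedule that still blocks transmission, as judged by projection neuron responses. Its conclusions will not extend to newly emerged adults.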